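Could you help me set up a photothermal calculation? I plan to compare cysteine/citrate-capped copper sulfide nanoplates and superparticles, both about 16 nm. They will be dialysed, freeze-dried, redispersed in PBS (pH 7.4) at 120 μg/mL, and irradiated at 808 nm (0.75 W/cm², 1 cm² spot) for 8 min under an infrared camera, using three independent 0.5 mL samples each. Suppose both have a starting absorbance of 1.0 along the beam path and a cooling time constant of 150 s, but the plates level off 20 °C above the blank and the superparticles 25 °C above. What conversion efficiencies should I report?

The usual heating and cooling calculation was developed on gold colloids. It assumes that the particles stay dispersed, keep a steady absorbance and heat a reasonably uniform liquid.

Copper sulfide is less inert than gold, so oxidation or aggregation in warm PBS could change its absorption. However, your particles are capped, and eight minutes at roughly 45 to 50 °C is mild treatment. An absorbance of 1.0 also cushions small changes, since a 10% fall only lowers the light captured from 90% to 87%. To explain the whole gap, the plates would need to capture just 72%, meaning a fall in absorbance to about 0.55. That is unlikely with steady plateaus, and a spectrum afterwards would readily show it. Scattering should also be small at 16 nm, so you can reasonably treat extinction as absorption.

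Use η = hSΔT/[P(1 − 10^(−A))], where hS = mc/τ. Your temperature rises are already relative to the blank, so no further solvent subtraction is needed. With 0.5 g of liquid, a specific heat of 4.18 J/(g·K) and τ of 150 s, hS is 0.0139 W/K. The absorbed power is 0.75 × 0.90 = 0.675 W, and the heat outputs are 0.279 W and 0.348 W.

I would report about 41% for the nanoplates and 52% for the superparticles, stating that you used the liquid's heat capacity alone. Including the vessel would raise both values while leaving the superparticles 1.25 times as efficient.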